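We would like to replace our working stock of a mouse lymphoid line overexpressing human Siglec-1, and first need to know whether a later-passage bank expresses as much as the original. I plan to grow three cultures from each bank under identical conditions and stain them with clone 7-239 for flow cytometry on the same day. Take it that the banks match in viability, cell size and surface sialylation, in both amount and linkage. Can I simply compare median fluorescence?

The standard approach is to read median 7-239 fluorescence as receptor level, and its weak point is a comparison between samples with different sialylation. On this line, surface sialic acids hinder the antibody, so a neuraminidase-treated sample can look richer in Siglec-1 than it is. Your banks match in sialylation, which means that sialic acids cannot account for a staining difference between them.

Harvest all six cultures at a similar density and put equal cell numbers in each tube. Stain from one master mix of titrated 7-239 for 30 minutes at 4 °C, with a viability dye and a background control for each bank. Wash, then acquire everything in one session with fixed settings.

Gate on live single cells, subtract background and compare the medians, treating each culture as a replicate. Look at the percentage of positive cells too, since engineered lines can accumulate non-expressing cells with passage. Use 7-239 as planned, and read a consistent difference between the banks as a difference in surface Siglec-1.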